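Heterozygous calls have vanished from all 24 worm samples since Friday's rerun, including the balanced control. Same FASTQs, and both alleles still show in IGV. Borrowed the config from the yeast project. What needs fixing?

The yeast config almost certainly sets ploidy to 1, forcing the caller to choose one allele per site. Set it to 2 (--sample-ploidy 2 in GATK HaplotypeCaller or -p 2 in FreeBayes), or remove the haploid setting in bcftools call.

Rerun from variant calling, regenerating any GVCFs and making sure cached outputs aren't reused. Test the balanced control first, and run the rest once its known heterozygous sites return.

To confirm the cause, look at Friday's unfiltered VCF, where haploid genotypes will read 0 or 1. If you find 0/1 calls there instead, a downstream genotype or allele-fraction filter is removing them. Either way, diff the config against your last working version for other yeast settings.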